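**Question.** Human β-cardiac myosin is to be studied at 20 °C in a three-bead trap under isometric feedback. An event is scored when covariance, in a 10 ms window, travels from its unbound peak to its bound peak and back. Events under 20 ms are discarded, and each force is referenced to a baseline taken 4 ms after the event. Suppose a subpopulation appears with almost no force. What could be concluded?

**Model answer.** The procedure lets one indirect signal decide both when an event stops and where zero is measured. A transient in such a signal causes two errors at once: it truncates the event, and it places the zero inside the part that remains.

Here, covariance can rise for under about 5 ms while myosin remains attached. The reason is unsettled, although a conformational change may move the beads together. Requiring a full return to the unbound peak does not exclude these rises. If a myosin holding 4 pN is interrupted in this way, the supposed baseline is also near 4 pN, and the first fragment scores about zero. Any such fragment longer than 20 ms passes the filter. The subpopulation therefore does not establish that myosin binds without generating force.

The data should be reanalysed from the original candidates. Two neighbours are treated as one attachment when the gap between them is less than twice the window, 20 ms, and motor-bead force does not go back to the baseline of nearby long unbound periods. The duration filter comes afterwards, and forces are referenced to the relaxed baseline following the final detachment. Spurious low-force events should then be absorbed into loaded ones. Any that remain need individual inspection, since the force test is uninformative near zero.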